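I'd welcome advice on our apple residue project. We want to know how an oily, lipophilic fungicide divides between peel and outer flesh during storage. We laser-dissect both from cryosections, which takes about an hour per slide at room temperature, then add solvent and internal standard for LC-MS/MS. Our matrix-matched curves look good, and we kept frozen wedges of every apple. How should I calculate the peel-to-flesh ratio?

That hour before the standard goes in stands out. Waxy peel and watery flesh may lose or hold back different fractions of fungicide, and spiked curves won't show it.

Separate matching peel and outer flesh by hand from the saved wedges, homogenize them cold, and assay them. For each tissue, calculate f as the geometric mean across apples of laser-dissected concentration / homogenate concentration. Report raw ratio × f(flesh) / f(peel), labeled as corrected, with uncertainty from both factors. The bias can't be predicted for your compound, and equal factors would leave the ratio unchanged.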